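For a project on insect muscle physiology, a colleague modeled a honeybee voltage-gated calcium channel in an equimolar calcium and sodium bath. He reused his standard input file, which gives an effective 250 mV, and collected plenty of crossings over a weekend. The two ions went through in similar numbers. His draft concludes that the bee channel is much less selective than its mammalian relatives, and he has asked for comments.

The conclusion does not yet follow, because a mammalian pore model can also look unselective at this voltage. A preference of tens to one near 100 mV can disappear by 200 mV, and abundant crossings do not remove that bias. He should set the product of charge-scaling factor, input field and box height to about 100 mV or less, then run longer replicates of the bee channel and a mammalian reference at that same voltage. The bee model's threshold is unknown, so he should report both voltages separately, with counting intervals.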